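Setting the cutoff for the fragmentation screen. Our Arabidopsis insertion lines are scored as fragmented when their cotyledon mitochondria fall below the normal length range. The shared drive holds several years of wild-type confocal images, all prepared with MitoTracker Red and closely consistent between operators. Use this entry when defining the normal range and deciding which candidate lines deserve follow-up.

1. Build the range from unstained wild-type plants carrying a stable matrix fluorescent protein. MitoTracker Red can lengthen the apparent shape of mitochondria, so a cutoff drawn from the archive could classify healthy, unstained organelles as fragmented. Operators using the same stain can agree while all reading high.

2. Record one median per seedling and set the cutoff from the lower tail of those medians, because seedlings are what you will score.

3. Cross the same reporter into candidates. Otherwise, a labeling difference could pass for a phenotype.

4. Hold cell layer and prior illumination constant, because a few hours of intense light elongates epidermal mitochondria while mesophyll ones remain round.

5. Use dye for preliminary sorting only alongside identically stained controls. Strong differences can still show, but their magnitude needs reporter confirmation.

6. Recheck important hits with an outer membrane marker, as reporters can affect shape too.

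7. Mark the archive as potentially overestimating native length. Little evidence exists on how much, so find out locally by comparing stained and mock-stained reporter siblings in the reporter channel.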